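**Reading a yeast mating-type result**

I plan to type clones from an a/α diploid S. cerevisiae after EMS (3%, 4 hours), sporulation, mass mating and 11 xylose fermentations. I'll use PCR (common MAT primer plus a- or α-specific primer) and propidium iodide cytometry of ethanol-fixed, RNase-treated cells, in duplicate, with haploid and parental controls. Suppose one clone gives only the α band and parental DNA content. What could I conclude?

Let's start with what each measurement gives us. The common primer sits outside the MAT cassette, so the PCR reads the active locus and ignores the silent copies at HML and HMR. Cytometry matching the parent, with the haploid control clearly separate, tells us the clone is approximately diploid. So we need to explain a diploid with no detectable MATa.

Could EMS have damaged a primer site, leaving MATa present but invisible? The common primer works on the α allele, but either site on the a chromosome could be hit. Usually, though, we would need a change in the last few bases at a primer's 3′ end to lose the band. If we allow roughly a few hundred mutations per 12 Mb genome and about ten critical bases, we get a few chances in ten thousand. Even a tenfold heavier mutation load leaves this unlikely.

Compare that with the routes to real homozygosity. Mitotic recombination or gene conversion can turn a/α into α/α, and mutagenesis stimulates both. An α spore that failed to mate could also have doubled its genome, which is common during prolonged propagation of haploids. Our procedure gives ample opportunity for these.

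We should also ask whether the clone has simply lost the chromosome III carrying MATa. That chromosome is only a little over 1% of diploid DNA, so cytometry would miss it. However, monosomy usually slows growth and tends to be resolved by duplicating the remaining copy, so after 11 fermentations it is the less likely state, and it would still give an α mater.

With the parent showing both bands, we can conclude that the clone is a diploid of mating type α, most likely MATα/α. We would expect it to mate with an a tester and fail to sporulate. The result doesn't tell us which route produced it, or whether the change helped on xylose.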